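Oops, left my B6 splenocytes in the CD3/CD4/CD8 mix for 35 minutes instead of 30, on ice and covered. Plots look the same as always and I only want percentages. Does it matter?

No, it doesn't matter. On ice and in the dark, CD3, CD4 and CD8 staining is close to its plateau by 30 minutes, so another five won't shift your percentages. Use the data with your usual gates.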